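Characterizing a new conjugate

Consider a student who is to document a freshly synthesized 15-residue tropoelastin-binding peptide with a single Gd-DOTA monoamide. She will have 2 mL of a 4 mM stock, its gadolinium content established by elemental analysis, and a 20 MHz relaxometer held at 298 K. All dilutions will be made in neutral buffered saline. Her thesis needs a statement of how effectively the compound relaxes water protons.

The customary answer is the slope of 1/T1 against concentration, but this compound has no single relaxivity. Its r1 at 2 mM is about twice that at 20 µM, and one slope can overstate the dilute value by nearly the same factor. Slower tumbling raises r1 at 20 MHz, and the increase likely comes from peptides clustering into slowly tumbling assemblies.

The student should prepare 0.02, 0.2 and 2 mM Gd and measure each T1 three times. Replicate blanks and a parallel Gd-DOTA series belong in the same session. Each sample then yields its own relaxivity:

r1(c) = [1/T1(c) − 1/T1(buffer)]/c,

where times are in seconds and c is in mM Gd.

The lowest concentration demands the most care, since a slightly wrong blank can manufacture a trend. Drift shared with Gd-DOTA implicates the blank or the pipetting, while an increase in the peptide alone indicates real concentration dependence. A single figure is appropriate only for values that agree within error. For this conjugate, her thesis should begin with a plot of r1 against concentration and state the concentration beside every quoted value.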